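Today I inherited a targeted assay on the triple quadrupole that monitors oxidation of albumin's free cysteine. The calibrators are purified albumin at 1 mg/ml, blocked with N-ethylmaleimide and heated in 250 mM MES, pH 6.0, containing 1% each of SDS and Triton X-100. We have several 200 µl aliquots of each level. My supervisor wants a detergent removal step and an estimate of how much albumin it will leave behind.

My candidate is SP3, which uses ethanol to collect protein on carboxylate magnetic beads. At first glance albumin looks hopeless. It stays soluble in considerable ethanol, SDS makes it as negative as the beads, and pH 6.0 is below the usual recommendation.

But that solubility belongs to folded albumin, and mine is denatured. Under these conditions even the pure protein binds well, probably because ethanol weakens detergent binding and aggregates it while the buffer screens charge. My estimate is therefore less than 10% left behind, with the pH untouched.

Each aliquot gets five minutes of mixing with 40 µl of beads at 50 µg/µl, then five with 400 µl of absolute ethanol, then two on the magnet. Two 80% ethanol washes precede digestion.

To confirm the estimate, I will calculate supernatant concentration times volume over input mass. A 10% loss would be 20 µg in 640 µl, only about 0.03 µg/µl. Detergent background could mimic that, so my standards must be made in the same mixture.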